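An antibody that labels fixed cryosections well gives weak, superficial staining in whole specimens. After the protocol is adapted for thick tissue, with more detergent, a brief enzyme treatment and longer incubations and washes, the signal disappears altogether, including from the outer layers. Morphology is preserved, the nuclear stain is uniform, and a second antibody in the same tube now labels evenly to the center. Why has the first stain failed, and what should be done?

The enzyme has most likely destroyed the first antibody's epitope. The original problem was penetration, which the second antibody shows is solved, but losing even surface staining means the target is now damaged or gone. Detergent extraction is the other candidate, especially for membrane or lipid antigens.

Treat cryosections with the enzyme alone, the stronger detergent alone, or neither, and stain them together. If the enzyme is responsible, omit it and incubate fresh specimens in primary for three to five days at 4°C with rocking. If detergent is responsible, return to the original concentration or try saponin. Should both sections stain well, shorten the washes, which may be stripping a weakly binding antibody.

If penetration remains poor, use 100 micrometer vibratome slices or an antibody against another epitope.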